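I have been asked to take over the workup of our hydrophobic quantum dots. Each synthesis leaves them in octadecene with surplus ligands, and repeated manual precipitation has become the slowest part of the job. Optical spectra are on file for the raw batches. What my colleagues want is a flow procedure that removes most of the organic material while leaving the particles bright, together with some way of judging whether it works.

What will hold the particles still while liquid moves past? Precipitating them with ethanol is tempting, but loose flocs have little grip on a bed. The reaction oil can do the holding, provided my carrier does not dissolve it. Under methanol, it spreads over hydrophobic surfaces and takes the dots along.

So I need nonporous, octadecyl-silanized glass beads. A vial test under ultraviolet light should show fluorescence on the glass, without flocs or floating droplets. I also need a wash unit, VE, defined as the volume that clears 99.5% of injected dye from the bed.

The solvent order matters most. I will condition with methanol, introduce crude with methanol until at most three quarters of the bed glows, and rinse with roughly 2 VE more. Ethanol strips oil and ligands better, which earns it a brief final wash of roughly 0.5 VE, shortened if dots leak. I will then collect in hexane.

To judge success, I will compare quantum yield, ligand content and dilution-corrected exciton absorbance times volume before and after. I expect automation to be the gain, with cleanup resembling a single spin.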